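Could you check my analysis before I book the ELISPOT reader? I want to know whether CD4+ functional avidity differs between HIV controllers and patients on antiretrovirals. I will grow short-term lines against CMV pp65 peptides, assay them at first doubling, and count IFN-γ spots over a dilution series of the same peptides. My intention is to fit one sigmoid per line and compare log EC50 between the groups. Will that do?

Yes, fit the sigmoids and compare log EC50 as you propose. EC50 does miss something when lines from these two groups are specific for Gag293. There the midpoints are similar, but controller lines keep responding at much lower doses, so the lowest positive concentration needs comparing too. Your lines recognize CMV peptides, for which the bottom of the curve does not separate controllers from treated patients and reveals no difference that EC50 overlooks. Include your usual no-peptide wells and use EC50 as your measure of avidity.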